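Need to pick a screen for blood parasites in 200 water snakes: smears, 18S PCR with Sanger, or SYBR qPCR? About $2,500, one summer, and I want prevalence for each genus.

I'd smear all 200 snakes and run 18S PCR with Sanger alongside. Smears show hemogregarines, trypanosomes and microfilariae together, including mixed infections, while PCR finds light infections and identifies hemogregarines, whose gamonts are hard to assign to genus. Sanger alone would undercount, because a mixed infection often gives a clean read of whichever parasite amplifies best. SYBR melt peaks won't reliably separate genera without validation.

Take about 0.1 mL from the ventral tail vein, staying below 0.5% of body mass. Make three thin smears immediately and put the rest in 95% ethanol. Air dry the slides, fix in absolute methanol that day, and stain in 10% Giemsa at pH 7.2 for about 30 minutes. Scan at low power for the larger parasites, then examine 10,000 red cells under oil. Allow 70 to 100 microscope hours.

Extract only about 5 µL of blood, since nucleated red cells easily overload columns. Screen everyone with HepF300/HepR900, including a positive control and extraction blanks. Expect mostly Hepatozoon, but these primers also amplify some relatives, so sequence about 60 positives across sites and morphotypes, including all smear-negative ones if possible. They can favor Schellackia or Lankesterella in a mixed infection, so even a clean read of either leaves that snake's Hepatozoon status unknown. If a second genus appears, retest everyone with more specific primers, such as HEMO1/HEMO2 for hemogregarines, since a negative smear can miss a light infection. Trypanosomes need their own PCR, so otherwise report their smear prevalence as a minimum.

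Budget roughly $300 for sampling and slides, $750 for extractions, $350 for PCR and $700 for cleanup and sequencing in both directions, leaving $400 for repeats or a second assay. Report each genus by detection method, with 95% confidence intervals, which will be about seven percentage points either way at worst.

If microscope time is short, separate PCRs for each target group are the best substitute. Choose qPCR if you already have validated assays and also want parasite loads. Whichever you use, take your first 20 snakes through the whole process straight away, while there is still time to change the sampling.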